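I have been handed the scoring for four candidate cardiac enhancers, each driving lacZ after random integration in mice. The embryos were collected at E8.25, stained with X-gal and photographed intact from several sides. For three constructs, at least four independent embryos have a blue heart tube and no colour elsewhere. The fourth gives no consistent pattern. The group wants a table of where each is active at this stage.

A hasty "heart only" can leave out the liver, but that is a worry around E11.5, when the blood-rich liver sits just beneath the heart and probably masks its own stain. At that age I would embed without xylene and section even convincing embryos. These are E8.25, so no blood-filled liver exists yet, and the tissue is thin and translucent. The photographs will do. I will score them as usual, requiring three independent embryos to agree, and enter three constructs as heart-positive at E8.25 and the fourth as having no reproducible activity.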